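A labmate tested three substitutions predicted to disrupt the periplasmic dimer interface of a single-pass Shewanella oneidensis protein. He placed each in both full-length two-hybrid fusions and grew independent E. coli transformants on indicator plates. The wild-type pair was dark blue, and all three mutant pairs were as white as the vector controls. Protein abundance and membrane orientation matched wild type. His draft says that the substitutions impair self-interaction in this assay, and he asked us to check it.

The sentence can stand, and he can keep using these constructs.

The known weakness of full-length fusions is that a damaged periplasmic interface may still produce a wild-type signal. It matters when mutants remain blue and someone concludes that they associate normally. In that situation, the next move is to strip off the tail and membrane helix and compare the tagged domains in the cytoplasm, without a signal peptide.

Here every mutant fell to background. The anchored assay plainly reveals these defects, and no apparently normal mutant is left to reexamine. Making soluble versions is unnecessary for his claim.

The usual alternative explanations for white colonies are missing protein and faulty insertion, and he has checked both. Independent transformants also make a bad clone unlikely.

He should present the plates together with the abundance and orientation controls. Because all three mutants are white, he cannot rank their severity, and any statement about activity in Shewanella will need a functional test. His present wording stays within those limits.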